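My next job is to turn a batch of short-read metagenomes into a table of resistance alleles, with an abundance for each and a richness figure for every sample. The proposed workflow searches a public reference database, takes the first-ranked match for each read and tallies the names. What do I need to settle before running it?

I need to know whether separate names represent separate genes. Under CARD v3.1.4, reads yielding OXA-4 on assembly land heavily on OXA-33 and OXA-140, which are shortened versions of it. A tally then overstates richness and fragments abundance. I can't assume other families do this, but I can look.

I'll align the leading references within each family, checking length alongside identity, and work out which complete alleles contain the short ones. Assembling each sample gives me a reasonable way to confirm names, provided I examine reference coverage and the next matches down.

Where no complete gene emerges, I'm less confident that following a fragment back identifies anything. I'll simulate reads of our length from the candidate and each close relative, then run the sets separately. If the short names come exclusively from the candidate, I'll try merging them into it, with one count per read and a record of the names.

Alleles with a whole assembled gene or reads across their distinguishing sites go into the table. Everything else goes in by family, with tested candidates noted alongside.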